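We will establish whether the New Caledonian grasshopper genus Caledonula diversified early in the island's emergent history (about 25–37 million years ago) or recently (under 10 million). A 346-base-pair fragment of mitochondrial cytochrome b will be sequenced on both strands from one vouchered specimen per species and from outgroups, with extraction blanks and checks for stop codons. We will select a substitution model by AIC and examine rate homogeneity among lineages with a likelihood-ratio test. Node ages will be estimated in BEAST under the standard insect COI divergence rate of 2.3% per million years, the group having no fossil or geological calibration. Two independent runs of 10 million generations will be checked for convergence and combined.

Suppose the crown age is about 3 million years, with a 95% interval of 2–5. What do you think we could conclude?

My first question is whether the borrowed clock fits. The 2.3% rate came from mitochondrial comparisons among recently diverged arthropods, and it assumes similar substitution rates and little saturation. Here I have another insect and a mitochondrial protein-coding gene that evolves at a broadly similar pace to COI. A twofold error is plausible, and the quoted interval omits it if the rate was fixed. However, moving 3 million years to 25 needs a rate about eight times slower, or five times slower even from the upper limit. That is unlikely.

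Could saturation disguise an old radiation? This age implies roughly 7% divergence across the root, or about 24 differences in 346 bases. Lineages separated for 25 million years should differ much more, even allowing for repeated substitutions.

I would conclude that the sampled living species diversified recently, probably within the last few million years, and that diversification at 25–37 million years is strongly disfavoured. Halving the rate gives about 6 million years, with an interval of 4–10, so the broad conclusion is firmer than the date. This is a crown age, and it leaves open when the lineage reached New Caledonia or whether earlier branches went extinct.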